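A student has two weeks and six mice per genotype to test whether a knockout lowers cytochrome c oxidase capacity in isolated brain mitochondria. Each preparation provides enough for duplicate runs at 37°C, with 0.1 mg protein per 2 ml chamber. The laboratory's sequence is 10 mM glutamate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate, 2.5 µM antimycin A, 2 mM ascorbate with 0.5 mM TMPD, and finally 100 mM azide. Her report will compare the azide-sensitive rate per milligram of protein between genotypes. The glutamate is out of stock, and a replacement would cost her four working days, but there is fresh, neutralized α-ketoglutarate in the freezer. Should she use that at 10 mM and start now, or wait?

The reported rate comes from the last two additions, so what matters is whether changing the first substrate can carry through to them. Ascorbate and TMPD feed electrons to cytochrome c directly. By then rotenone and antimycin A have blocked complexes I and III, so differences in how well glutamate and α-ketoglutarate supply NADH should no longer matter. Any succinate formed from α-ketoglutarate is likewise cut off by antimycin, and is minor beside the 10 mM she adds.

Could the mitochondria deteriorate beforehand for lack of fuel? That is unlikely, because brain mitochondria oxidize α-ketoglutarate well with malate, and pyruvate and succinate follow. Even if the knockout affected α-ketoglutarate dehydrogenase, that would change the early rates without limiting electron supply from TMPD. The stock is fresh and neutralized, so decomposition and acidification are not serious concerns either.

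Chemical interference at the final step deserves more thought, since the substitute stays in the chamber. Keto acids react with cyanide to form cyanohydrins, which can weaken inhibition and spoil the background correction. But she uses azide, which is not trapped that way, and her usual sequence already contains pyruvate. Ascorbate and TMPD autoxidation is still measured after azide, in the same mixture, and subtracted. That background depends on oxygen concentration, but this is equally true with glutamate, and there is little reason to expect the swap to change oxygen use greatly with only 0.1 mg of protein in 2 ml.

The early rates would not be interchangeable with the laboratory's glutamate data, but she is not reporting that comparison. Waiting would use four of roughly ten working days without improving her endpoint. I am confident she should start now with 10 mM α-ketoglutarate and use it for all twelve mice.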